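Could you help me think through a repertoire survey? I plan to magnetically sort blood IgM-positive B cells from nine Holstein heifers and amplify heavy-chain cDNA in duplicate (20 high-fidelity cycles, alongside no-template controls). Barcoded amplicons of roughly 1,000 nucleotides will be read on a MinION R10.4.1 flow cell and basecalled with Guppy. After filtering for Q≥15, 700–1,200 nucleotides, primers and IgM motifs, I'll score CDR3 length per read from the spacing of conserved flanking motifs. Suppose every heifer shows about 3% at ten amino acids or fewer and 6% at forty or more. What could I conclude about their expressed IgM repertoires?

Let's put the sequencing errors beside the differences we want to measure. At Q15 we allow about 3% error, only part of it insertions and deletions. Taking roughly 1% for those, a typical bovine CDR3 of 25 residues, or 75 nucleotides, gets about one event, usually of one or two bases. To reach either cutoff, it would have to gain or lose 45 bases. Genuine ultralong loops, often 50 to 65 residues, sit similarly far above forty. We will blur reads near the boundaries, especially at ten versus eleven, but we can't build tails of 3% and 6% from the main peak this way.

Next we can ask whether processing favours one class. An ultralong CDR3 adds roughly 100 nucleotides to a 1,000-nucleotide amplicon and a short one removes about 50, so both fit the filter. That size difference should cause only modest bias over twenty cycles. Measuring nucleotide spacing also avoids demanding an intact reading frame, which would preferentially discard long loops.

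Finally, we are counting transcripts. An IgM plasmablast can carry roughly a hundred times the message of a resting B cell, so read percentages need not equal cell or clone percentages. That still suits a question about expression.

We could conclude that all nine heifers express both very short and ultralong IgM CDR3s in blood, at approximately 3% and 6% of heavy-chain transcripts. The ultralong fraction fits known cattle biology. Exact lengths of single reads are less secure, and the survey doesn't establish what these antibodies bind.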